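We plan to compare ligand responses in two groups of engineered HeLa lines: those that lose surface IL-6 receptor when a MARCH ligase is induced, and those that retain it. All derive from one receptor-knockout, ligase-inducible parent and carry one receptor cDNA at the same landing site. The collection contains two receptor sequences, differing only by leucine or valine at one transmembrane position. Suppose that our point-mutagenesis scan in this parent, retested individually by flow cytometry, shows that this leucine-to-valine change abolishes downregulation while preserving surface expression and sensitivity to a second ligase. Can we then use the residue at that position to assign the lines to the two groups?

We are using a genotype to stand in for a phenotype, so we start with how far the evidence has to stretch. One substitution that abolishes downregulation would not let us classify unrelated receptors, since a receptor could keep the leucine and still escape through changes elsewhere, such as losing its cytoplasmic lysines. But our collection contains just two sequences, with no other differences, and they are the very pair we compared.

Next we ask whether the cellular setting could change the answer. A large excess of receptor might saturate the ligase, and another host might express it weakly or traffic the receptor differently. Our lines, however, share one inducible parent and carry one cDNA at the same landing site, so the large expression differences caused by copy number and integration position are removed. We also ran the scan in that parent, and the knockout leaves no endogenous receptor to blur the groups. An occasional HeLa clone can drift or silence a cassette, but nothing here points to that, and modest expression differences should alter the depth of downregulation without swapping the categories.

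Could the valine result itself mislead us? A scan can throw up false hits, but we retested individually by flow cytometry, which measures the surface receptor that defines our groups. A receptor that never reached the surface could look unresponsive, but this one is expressed there. It also remains sensitive to a second ligase, so it can still be removed by the trafficking machinery.

We do not know whether the leucine contacts the ligase directly or influences how the helix packs, but either mechanism sorts the lines identically. Likewise, any effect of the residue on signalling would concern how we interpret the ligand responses, and would not change which lines lose their receptor.

The risk of misassignment is small, so we can go ahead, placing the leucine lines in the group that loses surface receptor on induction and the valine lines in the group that retains it.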